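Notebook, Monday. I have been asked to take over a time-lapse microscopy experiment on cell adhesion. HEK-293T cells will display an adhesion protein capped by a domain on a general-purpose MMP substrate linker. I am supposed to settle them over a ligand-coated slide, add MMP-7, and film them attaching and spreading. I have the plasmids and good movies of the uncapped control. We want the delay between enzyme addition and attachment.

My time zero requires intact caps. Yet HEK-293T has its own MMP-2, -11, -15, -16 and -17, which could remove most of them before filming. Marimastat would only reduce that head start. I need a line with all five genes deleted, so I'll request one or allow several weeks for Cas9 editing, cloning and sequencing each locus.

This fix rests on little evidence, and other groups' findings are mixed. I'll check by filming undigested knockout cells beside a same-length 3C-linker control. Both should stay equally unattached until their enzyme arrives.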